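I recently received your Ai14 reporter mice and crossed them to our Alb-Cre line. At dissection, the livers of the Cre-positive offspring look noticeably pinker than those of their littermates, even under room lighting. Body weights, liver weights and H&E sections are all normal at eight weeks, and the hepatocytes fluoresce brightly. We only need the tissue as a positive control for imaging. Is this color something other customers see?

Yes, visibly pink tissue is well known with Ai14 when a large share of an organ recombines. The CAG promoter drives very strong tdTomato expression, and the protein absorbs green light well enough to tint tissue under ordinary room lighting. Alb-Cre recombines in nearly all hepatocytes by eight weeks, so the liver shows it particularly clearly. With normal weights and histology, there is nothing to investigate, and the tissue should make an excellent positive control.

To preserve the native fluorescence, fix thin slices in 4% PFA at 4°C for four hours to overnight, sink them in 30% sucrose, and freeze in OCT. Sections of about 10 µm will need no antibody. Paraffin processing largely destroys the signal, so use an anti-RFP stain if you want to work from your existing H&E blocks.

Start with low laser power or a short exposure, because these livers can saturate the detector and bleed into neighboring channels, and dimmer experimental samples may need their own settings. It is worth freezing a piece of Cre-negative littermate liver in the same block, which gives you a reference for liver autofluorescence on every slide.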